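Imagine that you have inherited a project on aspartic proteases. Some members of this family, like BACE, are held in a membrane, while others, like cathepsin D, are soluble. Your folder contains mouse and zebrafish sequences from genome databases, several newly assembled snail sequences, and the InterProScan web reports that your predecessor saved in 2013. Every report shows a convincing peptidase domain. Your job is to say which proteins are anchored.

Read those reports at face value, and you may call an anchored mouse protease soluble. Around 2013, the web service could leave out transmembrane predictions, without warning, when a query exactly matched a UniProt entry. Changing one residue brought them back. The omission was attributed to licensing, and the likely explanation is that recognized sequences received stored matches that excluded TMHMM. Your new snail sequences would have been calculated afresh, so you could even see a difference between species that does not exist.

Begin by treating anything that might match UniProt as at risk, even if you downloaded it elsewhere. Label its negative "undetermined", and distrust missing SignalP results too.

Now comes the essential step. Run TMHMM and SignalP directly on the original sequences, and keep InterProScan for the domains.

What if InterProScan is all you have? Then make it calculate. Turn off precalculated lookup, and make sure that a local installation actually contains the predictors. If you cannot turn lookup off, make one conservative substitution in a working copy, well away from the termini, hydrophobic segments and catalytic motifs. Your coordinates stay the same, and the prediction should barely move. A new header will not work, because the sequence is what gets recognized. Write down the change, and use the original for everything else.

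The evidence here is thin, and your version may behave differently, so test it. Submit a known UniProt membrane protein unchanged and altered. If only the altered copy shows helices, you need the workaround.

Next, compare the ends with homologs and transcripts, because truncation also removes anchors. BACE-like proteases run roughly a hundred residues longer than soluble cathepsins.

Finally, look at position. An N-terminal helix may be a signal peptide, whereas a C-terminal helix beyond the peptidase domain supports anchoring. Say "predicted soluble" only when you can show that the predictor ran on a complete protein and found no anchor.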